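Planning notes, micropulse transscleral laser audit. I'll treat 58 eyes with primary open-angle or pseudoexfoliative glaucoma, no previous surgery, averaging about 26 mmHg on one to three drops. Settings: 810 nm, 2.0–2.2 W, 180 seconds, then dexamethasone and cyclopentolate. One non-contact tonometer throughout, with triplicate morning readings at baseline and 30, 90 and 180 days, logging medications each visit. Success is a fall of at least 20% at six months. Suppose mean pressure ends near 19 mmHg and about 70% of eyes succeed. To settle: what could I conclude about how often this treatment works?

If this audit misled despite consistent tonometry, the likeliest cause would be the step that turns pressures into successes. A 20% fall from 26 mmHg means reaching about 21, which remains too high for many glaucomatous eyes. The mean fall is about 27%, and 70% of eyes passing the cutoff implies a standard deviation of roughly 13 percentage points, assuming a normal distribution. Many eyes therefore lie between the commonly used thresholds. Roughly 40% would achieve a 30% fall, and a similar share might reach 18 mmHg or below. That difference is large enough to turn a majority into a minority.

Added drops or repeat treatment could also produce apparent successes, since the definition excludes neither. Six such eyes would shift the rate by ten points, but the medication log and treatment records make this easy to correct.

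The supportable conclusion is that about 70% of eyes, with a 95% interval of roughly 57–81%, had a fall of at least 20% at six months. That is a legitimate endpoint, but it is not a general rate at which the treatment works, and stricter definitions would probably give about 40%. The audit should keep its primary endpoint, show the distribution of changes, add 30%, 21 mmHg and 18 mmHg criteria, and count treatment escalation as failure.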